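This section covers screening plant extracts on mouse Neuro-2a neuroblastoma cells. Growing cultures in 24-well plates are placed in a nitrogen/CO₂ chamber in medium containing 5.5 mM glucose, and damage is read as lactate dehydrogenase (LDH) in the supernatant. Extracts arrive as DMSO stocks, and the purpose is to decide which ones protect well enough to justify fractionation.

1. **Keep 10% fetal calf serum before and during exposure.** Omitting it lowers background and extract binding, but can also remove most of the injury. Starved cells apparently make so little protein that glycolysis covers their ATP needs.
2. **Confirm this in Neuro-2a.** Test both gas conditions with and without serum at 24, 48 and 72 hours, and select clear, incomplete injury. The evidence comes from one human line, and results elsewhere vary. Serum withdrawal worsens hypoxic death in some non-neuronal tumour lines.
3. **Add extracts in complete medium held under 95% N₂/5% CO₂ for about 15 hours.** This avoids feeding the cells dissolved oxygen. Use 500 µL per well.
4. **Correct for serum LDH with cell-free blanks.** Percent release is 100 × (sample − blank)/(maximum − blank). Each condition needs its own Triton-lysed maximum, because growth differs.
5. **Run 5 µg/mL cycloheximide alongside.** Blocking translation should show that protection is detectable.
6. **Measure protein synthesis before fractionating a hit.** You might otherwise unknowingly purify a translation inhibitor.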